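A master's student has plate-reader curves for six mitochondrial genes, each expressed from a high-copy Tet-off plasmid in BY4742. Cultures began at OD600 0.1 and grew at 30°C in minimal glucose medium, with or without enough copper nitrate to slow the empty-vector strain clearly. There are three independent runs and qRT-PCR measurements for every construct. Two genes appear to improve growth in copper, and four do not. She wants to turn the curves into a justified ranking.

Extra protein can speed growth only when its activity is limiting, so the derivation begins with the host. In a Hap1-proficient strain such as W303, a real copper target can give no benefit, possibly because there is already a surplus. In an antioxidant-deficient strain, the benefit can vanish or change sign. This student used BY4742, which shares the defective HAP1 allele of BY4741 and has its antioxidant genes intact. Neither concern applies, and the ordinary calculation can proceed on the existing data.

1. During exponential growth, OD(t) = OD(0) × exp(μt). The slope of the natural logarithm of blank-corrected OD against time is therefore the growth rate μ. Equivalently, μ = ln(2)/doubling time. Obtain this value for every culture.

2. The empty-vector culture experiences the same copper and carries the same plasmid backbone. The contribution of the inserted gene is therefore Δ = μ(gene, copper) − μ(vector, copper). Calculate it within each run so that variation between days largely cancels.

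3. A gene could also alter growth without any metal present. Take the same difference for untreated cultures. If that is near zero while Δ is positive, the advantage is specific to copper stress.

4. Different inserts reach different transcript levels despite their common promoter. With F as the fold overexpression from qRT-PCR, the gain adjusted for expression is S = Δ/F.

5. Each independent run supplies one estimate of S. Rank the genes by their means, show the spread and the unadjusted Δ, and treat differences within the noise as ties.

If the two apparent improvements hold across runs, those genes go forward. The other four can be reported as giving no detectable protection under these conditions, and there is no reason to repeat the screen in another strain. The ranking measures protection, so the usual next step is to test the leading iron-sulfur candidates for copper-dependent iron-55 loss before calling them targets.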